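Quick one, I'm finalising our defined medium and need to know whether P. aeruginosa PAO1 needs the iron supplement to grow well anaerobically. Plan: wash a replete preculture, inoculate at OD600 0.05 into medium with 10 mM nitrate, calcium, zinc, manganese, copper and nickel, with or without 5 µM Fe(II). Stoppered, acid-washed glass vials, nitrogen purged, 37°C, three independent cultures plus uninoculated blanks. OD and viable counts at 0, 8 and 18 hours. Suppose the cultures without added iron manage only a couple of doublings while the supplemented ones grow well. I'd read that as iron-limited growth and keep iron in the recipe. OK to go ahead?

I'll start with where the unsupplemented cells could get iron. Washing removes dissolved iron but leaves internal stores, and the other salts will contribute traces. A replete inoculum could plausibly manage a couple of doublings on that supply before slowing, which fits your proposed outcome. Contamination from reagents or stoppers would narrow the difference between the arms, so it would not explain a clear gap.

Could the added iron become unavailable? Fe(II) can oxidise or precipitate, but nitrogen purging limits oxidation, and good growth would show that enough reached the cells. At 5 µM, any precipitate should contribute negligible turbidity, and the blanks and viable counts cover that anyway. Residual oxygen might support a little early growth, but this much iron could scavenge only roughly 1 µM of it, so the arms should be effectively matched.

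Next I consider the nitrate. At 10 mM it may cap the final yield, but both arms receive the same amount and the supplemented one grows well. Iron-starved cells might accumulate nitrite or nitric oxide, because the enzymes that remove them need iron. That would still be a consequence of iron shortage, with the same remedy.

The other metals deserve a thought, since zinc, nickel and especially copper under anoxic conditions can interfere with iron enzymes. Part of the supplement's benefit could come from offsetting that competition. This would matter if you were claiming a universal minimum iron requirement, but you are asking whether this recipe, containing those metals, needs the supplement. Your comparison tests that directly.

I would go ahead as planned. If the unsupplemented cultures stall while the supplemented ones grow well, with viable counts supporting the OD, I see little risk in calling that iron-limited growth in this medium, and I am confident that keeping the iron would be the right decision.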